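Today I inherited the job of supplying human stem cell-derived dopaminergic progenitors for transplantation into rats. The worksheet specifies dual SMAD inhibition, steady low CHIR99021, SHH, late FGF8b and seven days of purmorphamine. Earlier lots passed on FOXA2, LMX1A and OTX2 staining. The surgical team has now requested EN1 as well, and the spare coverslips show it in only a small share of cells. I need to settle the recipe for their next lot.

I should test purmorphamine through the whole patterning period before committing to a recipe. Our release markers turn on broadly while midbrain identity is still forming, so passing them never established that seven days was enough. Longer exposure could give considerably more EN1 with no change in those scores.

I will pair the worksheet schedule with 2 µM purmorphamine on days 1 to 16, in three separate differentiations at minimum. It is tempting to boost CHIR simultaneously, but then I could not tell which change helped. Both arms must also be collected on day 16, since older cultures can have more EN1 anyway.

My deciding number is stained EN1/LMX1A double-positive cells over total nuclei. I will switch if it improves consistently and FOXA2 and OTX2 hold. To rule out anterior hindbrain, I want OTX2 in those same cells and low GBX2 and KROX20. I will also mature some and check TH-positive neurons for EN1 and FOXA2.

The evidence behind extension is slim, and it has not itself been shown to improve grafts, so I will not promise the surgeons that.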